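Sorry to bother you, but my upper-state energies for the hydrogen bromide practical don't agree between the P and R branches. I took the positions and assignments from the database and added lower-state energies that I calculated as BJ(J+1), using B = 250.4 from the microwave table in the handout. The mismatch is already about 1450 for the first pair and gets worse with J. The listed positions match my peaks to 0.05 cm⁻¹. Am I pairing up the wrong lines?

Your pairing looks right, and the trouble is the units of B. The microwave value is 250.4 GHz, while your line positions are in cm⁻¹. Divide by 29.9792 to get B = 8.352 cm⁻¹, then recalculate the lower-state energies.

This accounts for the size of your mismatch. The first pair, R(0) and P(2), both end at upper J = 1, and their lower levels are separated by 6B. You used 1502.4 for that gap when it should be 50.1 cm⁻¹, a difference of about 1452. The gap widens with J, so the error grows too.

Carry on pairing R(J − 1) with P(J + 1) for each upper level J, remembering that the number in brackets is the lower-state J and is the one to use in the energy formula. Both members of the first pair should now give about 2575 cm⁻¹.

You will still see a smaller mismatch, about 0.5 cm⁻¹ at upper J = 5 and 3 cm⁻¹ at J = 10. That is centrifugal distortion, caused by the bond stretching as the molecule rotates faster. To remove it, use E = BJ(J + 1) − D[J(J + 1)]², with D about 0.00035 cm⁻¹. If your handout gives D in MHz, divide by 29979.2 first. The branches should then agree to about 0.1 cm⁻¹ over that range.

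Stick to one bromine isotope throughout, because bromine-79 and bromine-81 give almost equally strong lines about 0.4 cm⁻¹ apart. Your B corresponds to bromine-79, the higher-wavenumber line of each doublet. If the database lists lower-state energies, that column makes a handy check on your own.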